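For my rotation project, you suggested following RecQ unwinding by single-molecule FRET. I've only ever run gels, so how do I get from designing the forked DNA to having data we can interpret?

Start by borrowing a published RecQ fork design, typically a 30 to 35 bp duplex with poly-dT tails, including a 3′ tail of about 30 nt for loading. Order HPLC-purified strands with Cy3 and Cy5 on opposite sides of the junction, and biotin at the blunt end of the Cy5 strand. FRET will start high and fall during unwinding, until the Cy3 strand leaves.

Anneal at about 1 µM by slow cooling, then use native gels to confirm the fork forms and RecQ unwinds it with ATP. Meanwhile, book TIRF training and ask for PEG-biotin slides, since making good ones can eat a rotation.

Coat a channel with 0.2 mg/ml neutravidin and add about 50 pM DNA. Image at 30 to 100 ms per frame in your unwinding buffer with an oxygen scavenger and 2 mM Trolox. Record DNA alone, then with 1 to 10 nM RecQ, then while flowing in RecQ with 1 mM ATP and 2 mM magnesium. Lower the ATP if events are too fast.

Use the lab's software to extract traces, aiming for a few hundred over three days, and measure the fraction unwound, waiting times and unwinding durations. Bleaching can mimic unwinding, so compare against the no-ATP movies and check Cy5 with red excitation. If traces prove difficult, counting Cy3 spots lost over time still gives a rate.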